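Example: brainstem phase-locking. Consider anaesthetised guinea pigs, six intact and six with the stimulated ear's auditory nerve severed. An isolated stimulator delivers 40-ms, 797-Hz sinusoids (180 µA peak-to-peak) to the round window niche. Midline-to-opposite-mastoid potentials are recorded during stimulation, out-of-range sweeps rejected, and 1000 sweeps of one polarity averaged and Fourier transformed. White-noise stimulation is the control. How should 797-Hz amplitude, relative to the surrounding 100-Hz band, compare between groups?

Auditory neurons can phase-lock at 797 Hz, so an intact pathway should contribute a response at that frequency, and severing the nerve should abolish the brainstem contribution. The question is whether the electrodes would mainly be recording that response.

The stimulus is itself a 797-Hz current, flowing through conductive tissue throughout the recording. Driving 180 µA through an electrode impedance of roughly a few kilohms takes hundreds of millivolts, whereas far-field brainstem responses are on the order of microvolts. Even a ten-thousandth of the drive appearing between the recording electrodes would give tens of microvolts. Isolating the stimulator reduces ground currents but does not prevent this spread through the head.

Nothing in the analysis removes it. The artefact has the same phase on every sweep, so averaging 1000 sweeps of one polarity preserves it while reducing background noise about thirtyfold. Rejection only discards out-of-range sweeps, and the Fourier transform puts artefact and neural activity in the same bin. White noise spreads its energy across frequencies, so that control would lack a narrow peak whichever source was responsible.

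Separating the two would require further evidence, such as a neural delay, activity persisting after stimulus offset, or a component that disappears after nerve section or death with the electrodes unmoved.

Both groups should therefore show a large 797-Hz peak above the surrounding band, probably of similar size, dominated by stimulus artefact and giving no evidence by itself of phase-locking.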